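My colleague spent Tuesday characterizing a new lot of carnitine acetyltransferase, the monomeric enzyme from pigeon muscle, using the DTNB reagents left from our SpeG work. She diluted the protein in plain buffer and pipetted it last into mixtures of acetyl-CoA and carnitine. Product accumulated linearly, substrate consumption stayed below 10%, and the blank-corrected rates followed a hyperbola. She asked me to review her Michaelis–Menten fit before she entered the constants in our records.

Initial rates can depend on an enzyme's earlier exposure to substrate when that substrate also binds a regulatory site. SpeG has such a site between its subunits, so we keep it in polyamine, pre-incubate at each test concentration, and add acetyl-CoA last to avoid underestimating its activity. Her enzyme is a monomer without that allosteric site, so the concern does not apply. Starting with buffer-diluted enzyme was sound. I told her to keep her fit to v = Vmax·S/(Km + S) and record the constants with the assay conditions.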